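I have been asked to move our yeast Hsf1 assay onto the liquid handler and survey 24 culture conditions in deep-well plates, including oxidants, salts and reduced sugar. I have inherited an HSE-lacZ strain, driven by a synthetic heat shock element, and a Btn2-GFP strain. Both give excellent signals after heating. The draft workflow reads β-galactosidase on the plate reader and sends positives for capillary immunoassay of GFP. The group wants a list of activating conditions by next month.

What could get through this workflow? Only a condition that both strains detect, and their heat responses tell me nothing about that. HSE-lacZ can register peroxide while barely noticing glucose starvation, whereas tagged Btn2 and Hsp26 can do the opposite. I could lose low sugar at the plate reader and then throw out peroxide at the immunoassay. Automation won't change that.

So I need to add an Hsp26-GFP strain and put all three through every condition. I'll keep the wells at a pathlength-corrected OD600 of 0.2-0.8, try several doses and times, and have the robot transfer the mocks too. I'll normalize lacZ to total protein and GFP to actin, then divide treated by mock.

Any reproducible induction puts a condition on my candidate list, even if the other strains stay flat. My confirmation will be loss of that induction when I mutate the heat shock elements in the responding promoter. Three flat readings get the label "not detected."

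Other labs' findings are mixed, so I'll check which reporter sees what on our own plates before fixing the workflow.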